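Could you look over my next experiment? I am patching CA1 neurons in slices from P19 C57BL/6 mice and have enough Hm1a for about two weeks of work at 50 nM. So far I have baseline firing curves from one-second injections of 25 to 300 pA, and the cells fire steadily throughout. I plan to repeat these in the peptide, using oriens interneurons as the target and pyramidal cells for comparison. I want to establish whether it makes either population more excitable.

I would spend the peptide on synaptically evoked spikes. Your firing curves could overlap even if it works, probably because current from the pipette skips the dendritic boosting that synaptic input receives.

Cut angled parasagittal slices to preserve interneuron connections, leave blockers out, and place an electrode on the Schaffer collaterals. Keep cells around −60 mV, using 50 pA at most. For every cell, find the shock strength that gives four to six spikes from ten stimuli at 1 Hz. Then leave the dial alone, wash in Hm1a, and measure how much the probability changes. This matters most, because at half-maximal firing a small voltage shift converts many failures.

Afterward, find the strength that restores 50% firing and divide it by the starting strength. Values below one mean greater excitability, and pyramidal cells may need only about half as much. Plan on both populations responding despite intact inhibition, which makes time-matched vehicle your negative control.

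Track the fiber volley and field EPSP slope in case the input changes, and draw your conclusions from group averages.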